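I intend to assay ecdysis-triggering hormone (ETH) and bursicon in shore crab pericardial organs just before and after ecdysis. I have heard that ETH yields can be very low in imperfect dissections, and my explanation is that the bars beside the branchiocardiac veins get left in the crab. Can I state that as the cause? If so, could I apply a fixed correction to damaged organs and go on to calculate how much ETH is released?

You can call it the likely cause, but you cannot base a correction on it. Most ETH boutons do sit on those bars, while bursicon is widespread, and an incomplete intermolt organ can give about a twentieth of the usual ETH.

To see what a yield tells you, let V be the ETH beside the veins and R the ETH elsewhere. If you recover fractions a and b of these stores, then:

Yield = aV + bR.

Leaving the bars behind lowers a. General tissue loss lowers both a and b, and may contribute too. Real depletion lowers V or R. One reading cannot separate these possibilities, and steady bursicon does not establish that a stayed constant. Nor can you borrow the intermolt figure, because the size of any error in fragile molting organs is unsettled.

The yield equals the store when a and b are both one. So inspect every organ before extraction and reject incomplete ones on anatomy alone. If you cannot verify completeness at both stages, publish the recovered amounts without a correction or a depletion percentage.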